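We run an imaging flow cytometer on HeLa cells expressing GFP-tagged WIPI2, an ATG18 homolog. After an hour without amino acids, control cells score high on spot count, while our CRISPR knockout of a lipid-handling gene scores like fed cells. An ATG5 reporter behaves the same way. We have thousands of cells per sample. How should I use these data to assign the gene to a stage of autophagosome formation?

Spot counts cannot settle the stage, however many cells you collect. The software detects local contrast, so reporter dispersed across tiny membranes scores like free reporter. Membrane binding could even have increased.

1. Harvest control and knockout cells, both fed and starved exactly as for cytometry.
2. Break them mechanically in cold sucrose buffer without detergent, remove debris at low speed, reserve some lysate, and ultracentrifuge the remainder.
3. Blot all fractions for WIPI2 and ATG12–ATG5, with calnexin and GAPDH as membrane and soluble markers.
4. Divide pellet target/calnexin in starved knockouts by that in starved controls.
5. Measure LC3-II, a lipidated mammalian ATG8, with and without bafilomycin A1 to separate formation from turnover.

Assign the gene to recruitment or retention only if the early proteins leave the pellet while totals hold. If they stay and LC3-II formation drops, the defect probably lies after association and no later than lipidation. If both are preserved, investigate phagophore assembly. Sedimentation does not prove a phagophore location, and you should exclude aggregates with a flotation control.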